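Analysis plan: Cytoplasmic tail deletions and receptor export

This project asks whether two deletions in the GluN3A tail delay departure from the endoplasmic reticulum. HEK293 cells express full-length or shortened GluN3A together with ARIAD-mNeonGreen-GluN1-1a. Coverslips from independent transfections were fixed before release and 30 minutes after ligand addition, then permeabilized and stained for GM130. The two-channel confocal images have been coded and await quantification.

Golgi enrichment tracks ER export when the cargo accumulates in that compartment. GluN1/GluN2A may fail to do so despite reaching the membrane, which is why it is compared by surface labeling an hour after release. Our receptors contain GluN3A and are expected to concentrate in the Golgi at 30 minutes, so we will use the conventional analysis.

An analyst blind to construct will outline cells and threshold GM130. After background subtraction, each cell's score will be its mean mNeonGreen intensity within the Golgi mask divided by the mean over its remaining area. We will aim to score at least 50 cells per condition.

Because supporting data are few and not uniform between laboratories, we will first verify that the full-length receptor's score increases after release. We will then model log scores using construct, time and their interaction, with transfection as a blocking factor.

Each deletion's fold increase will be reported relative to full length, with a confidence interval. A smaller increase will be interpreted as impaired early transport to the Golgi.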